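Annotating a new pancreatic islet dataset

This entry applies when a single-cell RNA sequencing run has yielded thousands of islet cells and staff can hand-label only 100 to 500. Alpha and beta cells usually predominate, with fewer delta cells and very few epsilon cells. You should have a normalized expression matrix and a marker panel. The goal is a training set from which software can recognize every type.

1. Clear out doublets with a dedicated tool, so that cell selection need not double as quality control.
2. Label about 20 founders, taking each type's top remaining cell by mean marker expression in rotation. Random starts cover fewer types.
3. Fit a random forest on about 20 principal components. It generally chooses better examples than logistic regression.
4. Rank unlabeled cells by the entropy of their predicted probabilities, H = −Σ p log₂ p. **Label the highest ten**, refit, and repeat to budget. Do not substitute cells near the 75th percentile to play safe. In cleaned data, expect the top to outperform random choice and that band to fall behind it, possibly because it always misses the most informative cells.
5. Exclude suspect cells singly on inspection, which preserves the rest of the uncertain tail.
6. Log the types chosen, as an unrepresented type may hide behind a similar one.
7. Where references exist, check held-out balanced accuracy against equal-sized random sets across about ten splits. Margins vary, and the ordering is unverified with heavy doublet contamination or unreliable labels.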